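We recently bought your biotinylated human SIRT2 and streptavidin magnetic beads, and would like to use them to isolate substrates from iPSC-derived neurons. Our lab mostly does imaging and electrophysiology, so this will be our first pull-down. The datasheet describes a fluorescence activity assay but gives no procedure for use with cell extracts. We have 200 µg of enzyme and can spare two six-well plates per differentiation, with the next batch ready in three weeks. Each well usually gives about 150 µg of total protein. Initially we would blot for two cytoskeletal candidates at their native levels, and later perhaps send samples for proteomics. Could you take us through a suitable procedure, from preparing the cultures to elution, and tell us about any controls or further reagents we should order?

The key is to raise substrate acetylation before harvest and omit NAD+ during binding, so SIRT2 cannot deacetylate and release its targets. Native substrates may already be deacetylated and bind poorly despite a strong input band, which inhibitors added at lysis cannot reverse. These are starting conditions, so rehearse with an untransfected cell line while your neurons mature.

Order nicotinamide or AGK2, trichostatin A, NAD+, biotin, NP-40, DTT, EDTA-free protease inhibitors, a BCA kit and a magnetic rack. You'll also need blotting antibodies against both candidates and acetyl-lysine.

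Treat one plate with 10 mM nicotinamide for 24 hours, adding 0.5 µM trichostatin A for the last four to six, and the other with vehicle, since not every target will need pretreatment. Check that your neurons tolerate this in one well first. For a more SIRT2-selective inhibitor, replace nicotinamide with 10 µM AGK2 for four to six hours. Rinse gently twice with cold PBS, since neuronal medium contains biotin. Scrape each plate into 600 µl total of 50 mM Tris pH 7.5, 150 mM NaCl, 0.5% NP-40, 1 mM DTT, 1 µM trichostatin A and protease inhibitors. After 20 minutes on ice, spin at 16,000 g for 15 minutes at 4°C. Expect up to 900 µg per plate. Save 5% as input and keep the pellet, where cytoskeletal proteins can remain.

For each reaction, bind 5 µg of SIRT2 to 25 µl of washed bead suspension for 30 minutes at 4°C. Block with 100 µM biotin and wash twice. Divide each lysate among SIRT2 beads, biotin-blocked empty beads and SIRT2 beads with 1 mM NAD+, using about 250 µg each. Rotate for two hours at 4°C, wash quickly three times with 500 µl of cold buffer, and elute in 25 µl of SDS sample buffer at 95°C for five minutes.

Blot inputs, pellets and eluates, comparing each eluate with its own input. An acetylated tubulin antibody gives a quick check that the treatment worked, but trichostatin A alone raises that signal, so also immunoprecipitate your candidates and blot for acetyl-lysine when material allows. Include bait without lysate to reveal antibody cross-reactivity. Enrichment over empty beads indicates binding, while an increase with treatment and a decrease with NAD+ suggests a substrate. Confirm this by testing deacetylation directly. If signals are weak, use a whole treated plate for one SIRT2 and control pair.

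For proteomics, collect three independent differentiations and ask your facility about detergent-free final washes and on-bead digestion.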